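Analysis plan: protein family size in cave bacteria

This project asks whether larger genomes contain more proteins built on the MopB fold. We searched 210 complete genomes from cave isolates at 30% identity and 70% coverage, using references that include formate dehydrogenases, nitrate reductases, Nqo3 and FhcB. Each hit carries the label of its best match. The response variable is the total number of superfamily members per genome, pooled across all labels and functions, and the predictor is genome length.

The search counts will be used as they stand. Best-match labels cause trouble when they are taken as evidence of catalytic capacity, since cofactor-less Nqo3 can be labeled formate dehydrogenase. Such claims require checking the metal ligand in every hit. Here all labels are pooled, and Nqo3 is a legitimate member of the superfamily, so swapping labels leaves the total unchanged.

We will count each matching locus once, sum by genome, and regress the totals on genome length while accounting for shared ancestry. Results will be reported as detected MopB homologs.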